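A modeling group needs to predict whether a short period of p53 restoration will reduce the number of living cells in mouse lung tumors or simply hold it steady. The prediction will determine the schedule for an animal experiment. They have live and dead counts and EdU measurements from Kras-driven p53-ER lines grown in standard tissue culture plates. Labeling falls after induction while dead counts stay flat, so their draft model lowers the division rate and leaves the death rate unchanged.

Begin with what generates the counts. Living cells divide at rate b and die at rate d, giving N(t) = N(0) exp[(b − d)t]. Arrest lowers b, but even complete arrest cannot remove cells faster than d allows. The forecast therefore hinges on death.

Now write d = d₀ + k, where d₀ is background death and k is the addition caused by p53. Both can depend on the surroundings. Comparing with vehicle accounts for d₀, but plates still yield only k(plastic), whereas the model needs k(tumor). In such lung lines, k(plastic) can be undetectable although p53 causes apoptosis in Matrigel and in tumors. Neither more replicates nor a staurosporine control tests that difference. It follows that death should be measured in 3D, with monolayers as the comparison.

1. Suspend several independent lines in cold 3:2 Matrigel and medium, starting near 5,000 cells per coverslip chamber. Gel at 37°C, overlay with medium, and allow 48 hours for separate colonies to develop.
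2. Expose both formats to 100 nM 4-hydroxytamoxifen or vehicle, renewed daily. Cells without p53-ER distinguish drug toxicity from k.
3. Losing dead cells would understate killing, so stain undisturbed gels at 72 hours with calcein AM and ethidium homodimer. Compute dead / (live + dead) over several focal planes.
4. To identify the death as apoptotic, fix companion gels for an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. Quench, check autofluorescence, permeabilize, block, and stain overnight for cleaved caspase-3, initially at 1:200.
5. To follow division, pulse other wells with EdU. Release cells with recovery solution for 45 minutes at 4°C, then trypsinize for cytometry.
6. Include p53-driven apoptosis in the model if both death readouts exceed their own format's vehicle, and death is not limited to large colony centers.

A dead fraction is not a rate, and gels match tumors only qualitatively, so model a range of k values. The evidence covers one mouse system, the mechanism is unknown, and results elsewhere are mixed. Check your own format comparison against tumor TUNEL and Ki67 before fixing the schedule.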